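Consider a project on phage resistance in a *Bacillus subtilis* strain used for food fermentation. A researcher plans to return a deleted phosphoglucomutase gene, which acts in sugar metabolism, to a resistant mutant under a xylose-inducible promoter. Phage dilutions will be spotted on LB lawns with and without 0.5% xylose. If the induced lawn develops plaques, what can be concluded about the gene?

Adding a sugar inducer changes the medium as well as gene expression. In *Erwinia amylovora* CFBP1430 lacking its phosphoglucomutase gene, *pgm*, 0.2% arabinose on LB restores infection by phages Bue1, L1 and S2 without the gene. Whether xylose acts similarly in *Bacillus* is an open question. If it does, the planned comparison would credit the gene with the sugar's work.

The essential control is the mutant carrying the empty vector and receiving the same inducer. Plate it, the complemented mutant and the wild type with and without xylose, keeping the stock, dose and medium constant. Spot every phage to be scored, using the actual plaque assay. The wild type cannot replace this control because it is already sensitive.

If the induced empty-vector strain stays resistant and the complemented strain becomes sensitive, credit the gene. Uninduced rescue also counts when the empty vector gives none. If xylose alone rescues, count plaques on both induced mutant strains and credit only the gain in titer. With no gain, treat that comparison as uninformative and first try a native promoter or a non-sugar inducer.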